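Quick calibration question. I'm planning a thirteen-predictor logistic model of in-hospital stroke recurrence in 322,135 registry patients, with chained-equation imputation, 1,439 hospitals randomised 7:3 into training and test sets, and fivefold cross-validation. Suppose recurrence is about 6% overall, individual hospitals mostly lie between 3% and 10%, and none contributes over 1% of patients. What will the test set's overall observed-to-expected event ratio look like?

It should be close to 1, most likely between roughly 0.94 and 1.06.

A logistic model with an intercept matches the overall event rate in its training data, and your test hospitals are a random draw from the same pool. You will have about 430 of them, with roughly 97,000 patients and 5,800 events.

Differences between hospitals could shift the ratio if a few large, unusual sites dominated either set. With none above 1% of patients and hundreds on each side, those differences mostly average out, leaving a standard error of roughly 2–3% on the ratio. Individual hospitals will scatter much more widely, even with the pooled figure near 1.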